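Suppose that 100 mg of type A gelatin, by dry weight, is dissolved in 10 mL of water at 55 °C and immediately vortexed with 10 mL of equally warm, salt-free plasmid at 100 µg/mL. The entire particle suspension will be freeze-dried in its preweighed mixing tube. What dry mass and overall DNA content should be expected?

The polymer is being assembled at its dissolving temperature, and heat can change how chains pack. Gelatin mixed this hot forms particles over twice as large as at 37 °C, and much less uniform, perhaps through loss of its helices. That is why preparations needing small particles are cooled before the plasmid is added.

For size to affect a mass balance, however, some step must sort material by size, as filtering or pelleting would. Here every solid stays in the tube, however it is packed. Proceed with the hot mixture as planned, and expect 101 mg of dry solids containing about 9.9 µg of DNA per milligram.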